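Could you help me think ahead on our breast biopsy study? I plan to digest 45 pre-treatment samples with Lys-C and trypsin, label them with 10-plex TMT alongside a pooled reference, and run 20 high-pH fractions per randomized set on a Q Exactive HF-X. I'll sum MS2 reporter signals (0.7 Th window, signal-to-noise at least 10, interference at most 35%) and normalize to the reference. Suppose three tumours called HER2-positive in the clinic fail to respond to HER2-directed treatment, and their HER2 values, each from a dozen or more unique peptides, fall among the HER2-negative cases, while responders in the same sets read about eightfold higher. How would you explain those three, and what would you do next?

TMT measures relative abundance from reporter ions released when the pooled, labelled peptide is fragmented. Other peptides isolated with it add their own reporters, which pulls ratios towards the reference. Your fractionation, narrow window and interference filter reduce this compression, although an observed eightfold difference may still understate the true one.

Could compression make a HER2-rich tumour look negative? It would have to erase the difference in those three channels, across a dozen or more peptides, while sparing responders measured in the same spectra. Compression shrinks differences but largely preserves their order, and your responders show that these sets resolve high HER2 well. I would accept that the three samples contain little HER2 protein.

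The leading explanation is that these tumours lack the overexpression that HER2-directed treatment relies on. The clinical call may have been a false positive, or may have rested on a borderline in situ hybridization result, such as a ratio raised by loss of the chromosome 17 centromere signal. Alternatively, ERBB2 may be amplified without being strongly expressed. Because a core is a bulk sample, it could also have captured a negative region of a heterogeneous tumour, or mostly stroma.

Next, have a pathologist review tumour content and the original scores, then repeat HER2 immunohistochemistry and in situ hybridization blind, ideally on tissue adjacent to your cores and on a second block. In your existing data, look at epithelial keratins and at GRB7 and STARD3, which are usually co-amplified with ERBB2. Low neighbours with ample tumour suggest an absent or inactive amplicon, whereas high neighbours suggest a HER2-specific loss of expression. ERBB2 RNA and copy number will help separate these possibilities.

Three cases cannot establish a predictive cutoff, so test the link with response in an independent cohort, using a targeted HER2 assay.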